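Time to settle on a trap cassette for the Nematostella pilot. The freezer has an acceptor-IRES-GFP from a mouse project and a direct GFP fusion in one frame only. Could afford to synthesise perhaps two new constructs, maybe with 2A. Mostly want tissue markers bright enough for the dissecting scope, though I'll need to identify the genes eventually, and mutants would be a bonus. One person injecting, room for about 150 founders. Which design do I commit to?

I'd commit to a splice acceptor, 2A, bright fluorophore and polyadenylation signal. 2A works in Nematostella and frees the reporter to fill the cell, whereas mammalian viral IRESs are a poor bet and direct fusions are often dim.

- Synthesise two reading frames and inject them as a pool, since 150 founders is too few to compare designs. Include phase zero, the commonest intron phase, and make the third by PCR later.
- Use a native Nematostella acceptor with its branch point, and omit the reporter's start codon to reduce background.
- Choose codon-optimised mScarlet or mOrange2, checking uninjected polyps under your filters first because they have endogenous green and red fluorescence.
- Flank the cassette with I-SceI sites for established meganuclease delivery.

Before filling the racks, test the cassette within an intron of a promoter-driven minigene. Sequence the spliced product, since fluorescence alone doesn't show which acceptor was used. Trapping frequency is the main uncertainty, so inject in excess, preferentially raise animals with fluorescent patches, and judge patterns in F1.

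You can identify genes by 5′ RACE, priming inside the fluorophore's coding sequence in case splicing skips the cassette sequence before it. Truncated host proteins may give mutants when bred to homozygosity. If traps prove too rare, promoter reporters for known tissue genes are the surer route to markers.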